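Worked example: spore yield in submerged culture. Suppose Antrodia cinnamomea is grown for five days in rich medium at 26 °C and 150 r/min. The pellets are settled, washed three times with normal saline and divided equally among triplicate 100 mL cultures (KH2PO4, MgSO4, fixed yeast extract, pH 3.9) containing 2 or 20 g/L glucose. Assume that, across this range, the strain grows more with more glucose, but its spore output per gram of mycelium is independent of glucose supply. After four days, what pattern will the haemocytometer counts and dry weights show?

Total spore yield is the mass of mycelium multiplied by its spore output per gram. The flasks start with equal biomass, and those with 20 g/L glucose grow more. Since output per gram is independent of glucose and the volumes are equal, spores per millilitre will rise in step with dry weight. The increase need not be tenfold, because both groups include the starting inoculum and share a fixed supply of yeast extract.

Might the saline washes stress the pellets enough to distort this? Brief rinsing in 0.9% salt is mild for a walled fungus, and lasts minutes against four days of culture. The pellets were also washed before being divided, so any small lag or stimulus is shared and cannot explain a difference between glucose levels.

The 20 g/L cultures will therefore have both higher dry weights and higher haemocytometer counts, by about the same factor, while spores per gram of dry mycelium will be about equal in the two groups.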